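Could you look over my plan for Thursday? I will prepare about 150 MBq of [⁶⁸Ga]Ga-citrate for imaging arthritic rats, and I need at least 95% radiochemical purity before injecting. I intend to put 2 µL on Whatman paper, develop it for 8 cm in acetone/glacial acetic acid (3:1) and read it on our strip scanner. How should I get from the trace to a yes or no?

Most people would simply integrate the product peak, and that is right for you. The time to worry is when paper is developed in aqueous acetate/acetic acid, where some free gallium can travel with the product and inflate the result. That varies between labs, so users of that buffer should check an eluate strip against a product strip. Your solvent is acetone/glacial acetic acid, which separates the two. Calculate 100 × product counts / total strip counts, and accept Thursday's purity if it reaches 95%.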